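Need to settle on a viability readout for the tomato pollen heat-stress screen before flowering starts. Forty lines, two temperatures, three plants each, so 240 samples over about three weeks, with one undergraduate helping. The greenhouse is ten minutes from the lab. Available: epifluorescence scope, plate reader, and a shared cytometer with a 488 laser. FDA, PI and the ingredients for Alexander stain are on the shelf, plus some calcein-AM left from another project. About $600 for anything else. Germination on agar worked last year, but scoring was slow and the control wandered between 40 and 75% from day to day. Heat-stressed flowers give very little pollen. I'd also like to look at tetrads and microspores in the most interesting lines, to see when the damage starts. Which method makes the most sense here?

I'd use FDA plus PI on the epifluorescence scope, with automated counting in Fiji. It needs little pollen and also works for tetrads and microspores.

Collect newly opened flowers at the same time each morning and extract pollen in the lab. Vibrate the anthers into about 50 µL of germination medium containing 10% sucrose, roughly 10 µg/mL FDA and 5 µg/mL PI. Dilute FDA from acetone stock for each small batch, since it hydrolyzes quickly. After ten minutes in the dark, photograph 200 to 300 grains at fixed exposures, including brightfield so empty grains count as dead. Record yield too, using a counting chamber, because percent viability alone can flatter a line.

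That is about 16 samples per working day. Run both temperatures for each line together, with a daily reference line, and set thresholds using fresh and heat-killed pollen.

The cytometer is better when pollen is plentiful, while a plate reader confounds viability with grain number. Alexander stain suits fixed backup anthers on busy days, but only detects abortion. Skip the calcein-AM.

FDA-positive grains don't always germinate, so confirm your best lines by germination against a same-day control. For those lines, squash anthers from buds sorted by length, and spend a little of the budget on DAPI for staging.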